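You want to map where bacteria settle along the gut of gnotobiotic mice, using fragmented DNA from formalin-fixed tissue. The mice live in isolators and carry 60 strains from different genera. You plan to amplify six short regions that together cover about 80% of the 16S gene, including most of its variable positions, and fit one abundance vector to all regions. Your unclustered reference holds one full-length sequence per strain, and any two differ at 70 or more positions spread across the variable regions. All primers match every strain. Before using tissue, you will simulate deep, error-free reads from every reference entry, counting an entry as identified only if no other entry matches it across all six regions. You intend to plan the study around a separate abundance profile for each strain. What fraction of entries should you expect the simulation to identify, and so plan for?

An entry fails this test only if another entry is identical to it in all six regions. The closest pair in my reference differs at 70 or more positions, so every one of those would have to fall in the fifth of the gene that I do not amplify. That fifth is about 300 bases, enough to hold them in principle, but the differences are spread across the variable regions and I cover most of the variable positions. Taking 80% as a rough guide, I should retain about 56 differences for even the closest pair, and I need only one.

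Short 16S reads are often unable to separate strains, but that difficulty arises among close relatives. Here each strain belongs to a different genus, and the isolators keep the community to a known list. Recognising the genus therefore identifies the strain. Nor has clustering merged any reference entries before I begin.

Does dividing the gene among six amplicons cost me anything? Each added region brings more distinguishing positions, but also another primer pair that might miss a strain and distort the joint fit. Since all primers match every strain, that loss does not arise in the simulation. Short reads also lose the linkage between regions, which matters when a mixture of some strains can mimic another. With roughly nine differences per region even between the closest pair, each strain should have sequences of its own to anchor its abundance. Deep, error-free reads remove sampling and miscalling as causes of failure.

Real tissue will be less tidy. Formalin fragments DNA and introduces base changes, and a strain's several 16S copies may differ slightly. Those scattered changes are small beside the distances between these strains. Scarce strains may still fall below detection at some gut sites, but that is a limit on sensitivity which this simulation does not test.

I expect it to identify 100% of the entries, and I would be very surprised by even one failure. I will plan for 60 separate abundance profiles.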